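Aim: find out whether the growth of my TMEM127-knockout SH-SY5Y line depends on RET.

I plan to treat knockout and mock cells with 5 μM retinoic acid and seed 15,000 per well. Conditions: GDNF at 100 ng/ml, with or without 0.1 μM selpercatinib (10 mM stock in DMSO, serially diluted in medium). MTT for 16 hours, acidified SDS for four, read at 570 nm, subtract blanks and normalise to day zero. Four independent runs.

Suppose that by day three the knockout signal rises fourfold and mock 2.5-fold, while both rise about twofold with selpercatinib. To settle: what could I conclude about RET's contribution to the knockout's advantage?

The knockout's growth advantage, as measured by MTT under these conditions, would depend largely or entirely on RET kinase activity. Selpercatinib is fairly selective at 0.1 μM, and it closes a 1.6-fold gap between the lines. If signal tracks cell number, the knockout drops from two doublings to one, and mock from roughly 1.3 to one.

Could the DMSO be slowing growth instead? Going from 10 mM to 0.1 μM leaves 0.001% solvent, a hundredth of the 0.1% that cells routinely tolerate, so it cannot plausibly halve the signal. Both lines still double with the drug, which suggests a shared baseline of RET-independent growth, with RET supplying the knockout's extra.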